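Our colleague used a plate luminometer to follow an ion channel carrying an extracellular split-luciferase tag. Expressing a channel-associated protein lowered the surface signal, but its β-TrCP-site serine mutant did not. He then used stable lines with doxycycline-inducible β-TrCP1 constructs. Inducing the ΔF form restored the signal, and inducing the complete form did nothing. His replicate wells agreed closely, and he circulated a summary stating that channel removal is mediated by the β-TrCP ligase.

**Review:** Accepted as written, this summary would credit the ligase with something demonstrated only for its binding site. Induced ΔF caps the very motif that the mutation ruins, so an unrelated binder could be lost both times. The complete form may cap it only briefly.

Please prepare another plate with unedited cells, cells with both β-TrCP genes disrupted, and disrupted cells re-expressing the receptor. Give each the associated protein, its mutant or vector. Express luminescence relative to that line's vector wells, since editing may change resting channel levels. Use lysed wells for total channel, and assay channel function separately.

The gap between protein and mutant is what matters. Keep your claim if disruption closes it and re-expression reopens it. A remaining gap points to a motif function that does without the ligase.

An siRNA shortcut cannot rule the ligase out, even with verified depletion and a stabilized control substrate. Laboratories still disagree over Vpu, the one example behind this concern, so we need the answer from our own line.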